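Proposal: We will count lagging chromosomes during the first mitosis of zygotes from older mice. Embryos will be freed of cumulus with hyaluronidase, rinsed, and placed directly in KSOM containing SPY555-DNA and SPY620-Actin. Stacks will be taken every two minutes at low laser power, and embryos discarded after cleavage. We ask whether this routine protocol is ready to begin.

Review: The aim is to detect something faint, in cells stained through their natural covering. It is easy to assume that a porous layer is irrelevant to a small probe, but porosity alone doesn't establish that labeling will be as strong.

Hyaluronidase leaves the zona pellucida on, and intact mouse zygotes are reportedly much dimmer with these dyes than acid-stripped ones. The observation is qualitative and unexplained. Even so, a lone chromosome could fall below detection, making errors seem rarer than they are, and compensating with more light could disturb division.

I recommend removing the zona before staining. Treat a few zygotes at a time with acid Tyrode's, retrieve them the moment it dissolves, and wash through several KSOM drops. Stain for 1.5 hours without oil, using SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000. Compare mitotic timing and cleavage with unstained controls, both intact and zona-free, to distinguish acid damage from dye or light toxicity. Finally, choose exposures afresh on zona-free embryos, since any inherited from intact ones may saturate.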